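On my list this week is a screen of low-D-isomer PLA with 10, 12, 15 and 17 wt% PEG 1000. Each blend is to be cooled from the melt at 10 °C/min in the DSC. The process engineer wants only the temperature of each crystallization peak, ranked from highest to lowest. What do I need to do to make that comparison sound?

The obvious move is to read each peak temperature off its trace, and I can see nothing wrong with it.

I would have more to do if the engineer wanted percent crystallinity. At about 15 wt% PEG, this PLA cools to α even though a peak below 100 °C and a pre-melting exotherm suggest α′. Picking the α′ enthalpy then overestimates cooling crystallinity by close to a third, so I would check the cooled form by diffraction. But this request is for temperatures alone. No reference enthalpy enters, and the peak sits where it sits whichever form I call it.

My effort belongs in making the runs comparable. I will check the temperature calibration, dry the blends, use similar masses in identical pans, and give each the same melt temperature and hold time. Duplicates will show whether close peaks can be distinguished. I will then take the maximum of each cooling exotherm and send the engineer the ranked temperatures.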